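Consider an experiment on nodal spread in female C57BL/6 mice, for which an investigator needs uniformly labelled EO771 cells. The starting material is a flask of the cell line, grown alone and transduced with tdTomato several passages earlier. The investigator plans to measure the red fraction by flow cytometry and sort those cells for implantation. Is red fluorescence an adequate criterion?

It is adequate. Red signal becomes ambiguous in the lymph nodes draining these tumours, where follicular dendritic cells and sinus macrophages acquire tdTomato and can be mistaken for metastasis. The flask holds only the tumour line, so neither cell type is present to pick up the protein, and no stain is needed to exclude them.

Gate on live single cells and set the red threshold with untransduced EO771 cells. Report the percentage above that threshold, sort the positive population and expand it for implantation.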